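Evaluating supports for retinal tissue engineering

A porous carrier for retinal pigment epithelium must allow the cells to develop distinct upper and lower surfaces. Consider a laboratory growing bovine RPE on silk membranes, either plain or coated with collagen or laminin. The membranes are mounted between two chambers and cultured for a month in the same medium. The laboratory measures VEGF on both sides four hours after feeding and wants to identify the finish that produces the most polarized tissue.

Since RPE releases VEGF mainly from its base, the carrier with the highest basal:apical ratio might seem the natural choice. However, the assay counts only VEGF present in the medium. After a brief collection, polarized cells on a coating can yield equal readings or an apical excess, giving plain supports an undeserved lead. Retention by the coating and slow apical clearance are possible explanations, but neither is established.

The sounder comparison locates a protein within the cells. Cut 10 µm frozen cross-sections of fixed cultures, label nuclei and the basolateral marker bestrophin-1, and image at about 63×. Measure summed marker fluorescence and signal area separately for the two cell surfaces. Basolateral fluorescence per area divided by apical fluorescence per area gives the polarity index, which exceeds one in correctly oriented tissue.

Order the finishes by their average index across animals. Where differences are no larger than the variation between animals, choose by resistance, cell shape and reliability of culture. VEGF can corroborate this ranking but should not overturn it. Experience with pig cells on standard inserts may not transfer to bovine cells on silk, so check by taking both measurements from the same carriers.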